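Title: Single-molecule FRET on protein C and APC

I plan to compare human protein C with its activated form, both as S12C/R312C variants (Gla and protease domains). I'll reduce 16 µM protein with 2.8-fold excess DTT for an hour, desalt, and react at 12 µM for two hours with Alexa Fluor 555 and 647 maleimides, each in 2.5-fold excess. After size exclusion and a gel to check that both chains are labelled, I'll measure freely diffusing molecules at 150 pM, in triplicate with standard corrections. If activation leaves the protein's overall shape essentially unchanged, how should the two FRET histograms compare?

Each molecule crossing the focus gives a burst of photons, and the corrected fraction emitted by the acceptor reports the distance between the dyes. Efficiency falls with the sixth power of distance and is one half at roughly 5 nm for this pair. Your sites span the Gla and protease domains, so they report on the protein's overall extension. Random labelling also produces donor-only and acceptor-only molecules, which are excluded by the usual stoichiometry selection.

Could the dyes themselves distort the comparison? They would have to rearrange the domains, or behave differently in the two forms. Each is roughly 1 kDa, attached by a flexible linker to a protein of about 60 kDa, and the two sit on separate domains, away from the activation cleavage at Arg169. Both forms carry the same substitutions and receive the same labelling, so any small local effect should be shared. That gives little reason to expect an artificial difference.

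The two histograms should therefore essentially overlap, with similar peak positions and widths within the scatter of your triplicates. Because the protein is elongated, I would expect the main population at low efficiency in both. Activation removes a short peptide and reorganises the protease domain locally, which need not appreciably alter that long separation. Matching histograms would be consistent with a conserved overall shape, although small movements at such a distance would go unresolved.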